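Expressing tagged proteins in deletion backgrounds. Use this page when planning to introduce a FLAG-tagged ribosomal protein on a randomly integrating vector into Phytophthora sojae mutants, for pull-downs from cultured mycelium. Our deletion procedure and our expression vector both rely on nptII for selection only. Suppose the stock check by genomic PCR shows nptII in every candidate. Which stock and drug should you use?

Use fresh nptII and G418 in a stock lacking both resistance and detectable transcript, even if it is PCR-positive.

1. Subculture several stocks drug-free, because resistance often fades while the DNA remains.
2. Reject any growing on 50 μg/ml G418, as weak resistance produces numerous false positives.
3. Confirm by RT-PCR that nptII transcript is undetectable, with actin and resistant-line controls.
4. Include same-batch, no-plasmid protoplasts on G418, since reliability beyond gene replacement in a P7063 Avr1b-1 knock-out isn't established.
5. When only plasmid-treated protoplasts yield colonies, proceed to purification, genotyping and expression testing.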